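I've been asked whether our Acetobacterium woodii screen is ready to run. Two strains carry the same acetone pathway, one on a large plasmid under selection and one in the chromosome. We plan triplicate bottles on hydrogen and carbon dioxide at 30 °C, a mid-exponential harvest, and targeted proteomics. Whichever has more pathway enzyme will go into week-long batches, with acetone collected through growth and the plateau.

What bothers me is that we'd measure near the start and choose for the whole run. Cells keep changing their protein makeup as growth slows, and two strains needn't change in step. Replicates can agree beautifully about a ranking that doesn't last.

Our pellets would describe growing cells, while the winner must keep working for days afterwards. If the plasmid strain starts slightly ahead and then fades, we'd promote it and shelve the better producer. Gas-fed clostridia give me reason to wonder: their plasmid-borne expression can drop even with antibiotic present, while an integrated copy gains. Nobody has established why, and the evidence is slim, so for Acetobacterium this is only a suspicion.

Still, I won't sign off yet. Strains that look alike early can differ by stationary phase, and that may be the very difference we're screening for. I'll ask for pilot curves of density, pH and acetone, then move the harvest to each strain's entry into stationary phase, before density falls and with gas still available. We'll match pH and, as far as resistance allows, antibiotic exposure. If the budget stretches, I'll add an early exponential sample, since a late-to-early ratio clearly below one would show fading. Final titers will decide if they contradict the enzyme ranking.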